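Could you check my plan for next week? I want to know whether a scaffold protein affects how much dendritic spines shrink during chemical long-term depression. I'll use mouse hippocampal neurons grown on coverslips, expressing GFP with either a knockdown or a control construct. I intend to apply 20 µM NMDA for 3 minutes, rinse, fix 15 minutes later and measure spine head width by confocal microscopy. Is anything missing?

Your rinse is fine. The preparation that calls for more is the acute hippocampal slice from a young adult mouse, where bench experience shows that this same dose leaves some neurons permanently depolarized. Someone following individual cells there can end up reporting only the resistant ones, so the advice is to follow NMDA with the antagonist APV.

You are imaging structure over a short period in coverslip cultures. Spine changes develop in that preparation with plain washing, and no cell has to sustain a recording to enter your dataset. The images won't tell you whether the neurons repolarized, but your question is about spine size.

Split each culture batch among four conditions, giving each construct either NMDA or vehicle. Treat for 3 minutes, rinse with warm NMDA-free solution, and fix all coverslips at the same interval. Keep the microscope settings constant and measure spines blind to condition. Then compare the NMDA-versus-vehicle difference between constructs, using independent cultures as your replicates. Go ahead with the ordinary wash.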